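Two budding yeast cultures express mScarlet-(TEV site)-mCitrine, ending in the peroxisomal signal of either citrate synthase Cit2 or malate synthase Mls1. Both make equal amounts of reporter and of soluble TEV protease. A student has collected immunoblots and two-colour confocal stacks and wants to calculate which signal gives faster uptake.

Once severed from its signal, mScarlet stays in whichever compartment it occupies. Its peroxisomal share therefore estimates f, the fraction imported before cutting. Band sizes lack this information, because TEV probably enters attached to the reporter and cuts inside too, concealing even tenfold differences.

Let B be the background-subtracted mean red intensity in mCitrine puncta divided by that in cytosol. Let v, about 0.0085, be the fraction of cell volume in peroxisomes. The inside and outside amounts scale as Bv and 1 − v, giving f ≈ Bv/(Bv + 1 − v). The larger f identifies the faster signal.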